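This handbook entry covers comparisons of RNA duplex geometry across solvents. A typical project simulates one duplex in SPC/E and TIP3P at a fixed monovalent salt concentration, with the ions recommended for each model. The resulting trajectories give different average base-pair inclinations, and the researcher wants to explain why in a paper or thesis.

Cross the ion sets between the waters and count bound cations before crediting hydration. Higher inclination in SPC/E probably comes mainly from its companion K⁺, which gathers more at phosphates and in the major groove at the same nominal concentration.

1. Simulate all four water and ion pairings, because the two standard setups change both factors together. Use mismatched pairings only for diagnosis.
2. Keep box size and ion numbers constant, because both influence binding.
3. Drop two base pairs from each end when averaging inclination, because ends fray. Run replicates to gauge uncertainty.
4. Calculate the ion effect as [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2, where I is inclination and the letters denote water, then ion set. Subtracting it from I(A,A) − I(B,B) leaves the water effect.
5. Tally cations by distance to the nearest RNA atom, cutting at the minima near 3.5 and 6.3 Å, to verify that binding follows the ion set too.

Support for this explanation is limited, so rely on your own controls. It may not hold for divalent ions or folded RNAs, and it does not establish which setup is more realistic.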